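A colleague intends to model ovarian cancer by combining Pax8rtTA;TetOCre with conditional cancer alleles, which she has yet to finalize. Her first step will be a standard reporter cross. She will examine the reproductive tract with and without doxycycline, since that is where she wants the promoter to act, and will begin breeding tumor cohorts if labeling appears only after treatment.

The treatment groups are right, but the tissue list should also reflect where a cancer allele could hurt the animal. These mice undergo recombination in thymic epithelium without any doxycycline, and her sections would miss it.

The consequences depend on her alleles. T121 brings fatal thymic overgrowth, most likely through that leak. In practical experience, deleting Brca1 or Brca2 together with Pten and p53 does not. Other combinations need testing.

She should cut thymus as well as oviduct from both reporter groups, stain for epithelium, and read the slides against Cre-negative reporter littermates. An unlabeled oviduct after treatment means troubleshooting and repeating. Label confined to treated oviduct lets her proceed, with a look at the first mutants' thymi, because alleles differ in how readily they recombine.

Label in thymic epithelium establishes recombination only. In that event, she should hold the large cohorts and pilot her chosen genotype, dosed and undosed, comparing each group's breathing and thymus weight with Cre-negative littermates out to her planned endpoint.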